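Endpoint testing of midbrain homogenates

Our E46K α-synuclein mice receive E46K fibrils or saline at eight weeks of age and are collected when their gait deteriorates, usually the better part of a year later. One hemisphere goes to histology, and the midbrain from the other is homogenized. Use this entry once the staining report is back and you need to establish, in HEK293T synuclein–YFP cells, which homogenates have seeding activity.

A quick run on the matching E46K reporter could label seed-rich brains as negative, possibly because cell division outpaces slowly growing aggregates.

1. Use full-length E46K,A53T α-synuclein–YFP. E46K should provide compatibility with the seed, and A53T faster aggregation.

2. Confirm that the line responds to a histology-positive brain, because the evidence for this choice is limited.

3. After about four days, divide total aggregate fluorescence by cell count. Compare with saline brains on the same line, since baselines vary between reporters.

4. If a brain with inclusions reads blank, doubt the reporter before recording a negative.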